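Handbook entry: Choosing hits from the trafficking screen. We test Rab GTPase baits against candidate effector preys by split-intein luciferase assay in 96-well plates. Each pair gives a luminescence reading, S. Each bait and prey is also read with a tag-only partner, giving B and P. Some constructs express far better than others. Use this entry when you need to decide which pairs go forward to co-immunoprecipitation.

Most people first try S/(B × P). However, background can grow much more slowly than B × P, so this ratio can bury well-expressed binders and promote faint nonbinders.

1. Plate about 80 presumed non-interacting pairs alongside candidates, known binders and tag-only controls. Span the candidates' B × P range, and include unrelated partners, because Rabs often share effectors.
2. Fit log S = α + β·log(B × P) to the negatives alone, using base ten. This step matters most, because it measures the slope that division assumes is one. Including candidates could absorb real binding.
3. Rank by log S − α − β·log(B × P), since this measures excess over expected background. A score of one means tenfold.
4. Cut at the negatives' 95th percentile to obtain roughly 95% specificity.
5. Confirm that held-out negatives score evenly across B × P, because fitted negatives have zero slope automatically. Flag candidates outside the calibrated range.
6. Record low scorers as undetected, since another tag orientation may reveal binding.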